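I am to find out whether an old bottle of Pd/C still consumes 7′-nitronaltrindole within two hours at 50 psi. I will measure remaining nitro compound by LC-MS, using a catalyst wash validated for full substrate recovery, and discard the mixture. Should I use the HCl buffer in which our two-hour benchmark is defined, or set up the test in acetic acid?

The obvious worry is that adsorption on carbon could imitate conversion, but the validated wash covers that.

That leaves the chance that an active mixture alters more than its intended target, as DNA footprinting reagents do when they inexplicably cut at a modified thymine substitute. Here, HCl buffer can yield a monochlorinated amine, 34 Da heavy and probably substituted on the phenol ring. In a preparation, that would cost purity and might be misread as over-reduction, so acetic acid would be preferable.

To mislead me, however, it would have to affect my measure of remaining substrate. The chlorinated amine has also had its nitro group reduced, and its ion at 464.17 is distinct from the precursor's at 460.19. Either amine rightly counts as substrate consumed, and neither will be kept.

I will use the HCl buffer, measure the precursor at two hours and compare it directly with our benchmark.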